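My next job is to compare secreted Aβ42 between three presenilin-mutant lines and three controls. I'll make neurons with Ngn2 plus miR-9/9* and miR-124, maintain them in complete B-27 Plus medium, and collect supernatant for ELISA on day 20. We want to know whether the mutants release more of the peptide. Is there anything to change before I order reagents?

These cells and this supplement make me think of the trouble with respiration assays. Young presenilin-mutant neurons can show normal spare capacity in antioxidant-rich medium and a deficit in a recipe based on B-27 minus antioxidants. That varies with the laboratory, so for an oxygen-consumption project I would try both media on days 12 and 20 before believing a negative.

My endpoint, though, is secreted Aβ42. The mutants' increased release is detectable in complete medium, and nothing I've been asked depends on their respiratory reserve. A second medium would double the cultures without being needed for the answer.

The effort belongs in consistent collection. I'll match plating density, medium volume and time since the last feed across lines. On day 20, I'll collect into low-binding tubes, spin out debris and freeze single-use aliquots. The ELISA will include a standard curve and unconditioned medium as a blank, and I'll normalize to cell number and compare across independent differentiations.

I'm ordering our usual complete B-27 Plus and going ahead.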